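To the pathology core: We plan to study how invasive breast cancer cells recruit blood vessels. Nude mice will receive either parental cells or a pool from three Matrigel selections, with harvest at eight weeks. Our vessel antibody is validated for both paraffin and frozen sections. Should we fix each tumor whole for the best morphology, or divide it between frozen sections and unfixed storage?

Reply: The usual worry is that fixation will mask the antigen, but your validation covers that. I'm more concerned that a mixed population will reproduce for weeks before you examine it, allowing its fitter members to displace the ones you chose. Worm geneticists can find one of a founder's two mutations missing from its descendants, probably because breeding purges a lethal or sterile allele.

Your pool is the founder here, and the tumor its descendants. If the invaders dwindle, you would describe vessels recruited by ordinary cells and could miss a real difference.

Please divide the tumors. An enriched line can remain invasive for months, yet form tumors almost entirely from its parental-like members. Before injection, check whether DNA content separates the populations, and record their proportions. At harvest, mince unfixed tissue in 0.1 M citric acid with 0.5% Tween-20, filter through 50 µm mesh, and stain with DAPI. We'll exclude mouse nuclei and compare each tumor with the inoculum before attributing its vessels to either population.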